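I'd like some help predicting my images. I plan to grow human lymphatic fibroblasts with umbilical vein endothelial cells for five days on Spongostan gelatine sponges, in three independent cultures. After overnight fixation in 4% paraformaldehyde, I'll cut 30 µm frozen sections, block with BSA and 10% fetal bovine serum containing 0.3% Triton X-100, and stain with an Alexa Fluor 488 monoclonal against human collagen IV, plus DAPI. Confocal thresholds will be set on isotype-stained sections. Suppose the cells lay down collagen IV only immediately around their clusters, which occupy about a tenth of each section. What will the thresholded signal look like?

A monoclonal antibody recognizes one collagen IV epitope, and your isotype threshold removes ordinary background, including sponge autofluorescence and nonspecific sticking. Could the antibody recognize the sponge itself? Spongostan is denatured porcine collagen, mainly type I, so it is unlikely to offer an appreciable amount of that epitope, whereas newly deposited human collagen IV will be locally concentrated.

Expect discrete green patches and thin rims in and around the DAPI-positive clusters, covering very roughly a tenth of each section, or less if the rims are narrow. Cell-free struts and empty pores should fall below threshold, leaving most of the image dark, with a similar pattern in all three cultures.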